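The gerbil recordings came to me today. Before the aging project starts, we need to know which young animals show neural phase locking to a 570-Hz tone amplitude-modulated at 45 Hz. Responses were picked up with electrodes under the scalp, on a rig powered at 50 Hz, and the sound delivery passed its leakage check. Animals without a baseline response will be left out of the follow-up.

What should count as following this sound? Modulation puts energy at 525 and 615 Hz as well as 570 Hz, and locking to any of them qualifies. If I checked only the carrier, I could discard a healthy gerbil whose detectable response lies at a sideband. Both sidebands avoid multiples of 50 Hz, so I have three targets for every animal. I will compare each with neighboring noise bins by an F test at 0.05/3, keep any animal that passes at least once, and note which frequency passed.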